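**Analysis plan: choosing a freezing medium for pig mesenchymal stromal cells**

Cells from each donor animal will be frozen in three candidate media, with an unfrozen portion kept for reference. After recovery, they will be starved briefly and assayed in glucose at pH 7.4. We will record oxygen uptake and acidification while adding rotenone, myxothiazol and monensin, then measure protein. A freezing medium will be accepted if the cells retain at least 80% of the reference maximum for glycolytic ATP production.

Acceptance will depend on how much of the signal also appears without sugar. These drugs can leave an acidification floor that the usual calculation counts as glycolysis, and a floor that persists while true capacity falls would flatter a poor freezing medium. We will plan for about a sixth of the glucose signal, recognizing that this figure comes from one unrelated cell line.

**Controls.** Each frozen preparation and its reference will have additional wells containing glutamine alone and pyruvate alone. Their starvation, additions and reading times will be identical to those of the glucose wells. They must receive all the drugs, since a zero reading beforehand does not rule out a floor afterward. Cell-free wells will be included too.

**Calculation.** Proton production equals blank-subtracted acidification, in mpH/min, divided by each assay medium's buffering power, in mpH/pmol H⁺. Respiratory acid, about 0.95 times mitochondrial oxygen uptake on glucose, is then deducted, although it is zero once respiration is fully blocked. One ATP per proton, normalized to protein, gives G in glucose and an apparent capacity B in each control. The conversion presumes negligible growth and has full validation only for glucose. B is not evidence that the control fuels sustain glycolysis.

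**Decision.** We will report G, B and B/G for all preparations. Within each donor's run, retention will be calculated as G(frozen)/G(reference) and as (G − B)(frozen)/(G − B)(reference), using each control in turn. A medium passes if it reaches 80% both ways, and a split verdict will be recorded as unresolved. Subtraction only tests sensitivity, because we do not know that glucose wells share the background. Any totals or flexibility scores will get the same double calculation, while baseline rates will not be adjusted.

**Unresolved cases.** We will measure lactate and acid output over the same period in glucose and glutamine wells, avoiding pyruvate because it can yield lactate without net acid. If acid in glucose wells exceeds lactate by approximately B, we will favor the subtracted result. If the two agree, we will favor G.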